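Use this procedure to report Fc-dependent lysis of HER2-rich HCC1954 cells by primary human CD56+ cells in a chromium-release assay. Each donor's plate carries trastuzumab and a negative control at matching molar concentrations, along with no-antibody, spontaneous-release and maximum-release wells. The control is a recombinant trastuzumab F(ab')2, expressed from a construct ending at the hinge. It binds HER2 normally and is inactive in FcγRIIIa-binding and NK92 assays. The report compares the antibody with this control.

Reporting total lysis as the Fc's effect would wrongly include natural killing and anything caused by HER2 binding alone. The usual subtraction of the negative control removes both.

That subtraction becomes misleading when the control is a deglycosylated whole antibody. Such material still has an Fc and may contain traces of glycosylated parent, so sensitive primary cells can kill through it despite negative binding and NK92 results. This control has no Fc and was never made from intact IgG. Neither source of residual activity exists, so use it as the Fc-independent reference in the ordinary way.

1. Rest the isolated effectors overnight so that they recover from handling. Incubate about five per labelled target for three hours.
2. Run trastuzumab in tenfold steps from 0.0001 to 1,000 ng/ml, with the fragment at the same molar concentrations. Matching by mass would give more binding sites in the fragment wells, because the fragment is smaller.
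3. Keep both series on the same donor's plate, because natural killing differs between people.
4. Convert counts to specific lysis with 100 × (sample − spontaneous release)/(maximum release − spontaneous release). This corrects for leakage and for the amount of label loaded.
5. Inspect the fragment series beside the no-antibody wells as routine plate quality control. They should be close, since HER2 binding alone causes little lysis in three hours.
6. Subtract the fragment's lysis from trastuzumab's at each concentration. The difference is the killing that requires the Fc.
7. Fit a four-parameter logistic curve to the differences. Confirm that both plateaus are present, because the EC50 is poorly defined without them, and extend the range if necessary.
8. Report EC50 and maximum Fc-dependent lysis for each donor. Summarise EC50 values on a log scale, since they tend to vary by fold differences.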